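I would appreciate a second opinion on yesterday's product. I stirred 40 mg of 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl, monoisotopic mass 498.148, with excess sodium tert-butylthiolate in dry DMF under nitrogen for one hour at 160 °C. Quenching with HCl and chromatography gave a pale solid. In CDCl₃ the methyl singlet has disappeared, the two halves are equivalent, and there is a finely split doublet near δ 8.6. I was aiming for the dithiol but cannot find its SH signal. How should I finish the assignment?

Treat the dibenzothiophene as your working structure, and test it by counting sulfurs. Hot thiolate can close this kind of biaryl with loss of one sulfur. Blaming the absent SH on oxidation to the disulfide could therefore leave your formula 32 mass units too heavy.

Start with HRMS using a gentle source. The neutral masses are 436.129 for the dibenzothiophene, 468.101 for the disulfide and 470.116 for the dithiol, so adjust these for the ion you observe. Should 436 appear alongside heavier ions, use combustion analysis for sulfur on purified material to exclude fragmentation.

Next, use two-dimensional NMR to see whether your doublet belongs to the protons beside the central biaryl bond. Its shift suits the bay position of a planar dibenzothiophene, while either twisted product should put those protons at higher field.

Because the reaction is only sparsely documented, finish by comparison with authentic material. Brominate dibenzothiophene at positions 2 and 8, carry out a Miyaura borylation, and Suzuki-couple with 2-bromonaphthalene.

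For the dithiol itself, explore less heat or less time while monitoring by mass. No temperature cutoff is known.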